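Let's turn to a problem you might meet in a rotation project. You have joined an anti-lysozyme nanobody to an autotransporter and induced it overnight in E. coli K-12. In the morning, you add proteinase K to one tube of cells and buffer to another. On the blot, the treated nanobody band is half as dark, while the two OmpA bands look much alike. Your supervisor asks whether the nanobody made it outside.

The standard answer is yes, since OmpA survived. But OmpA can survive in leaky cells. An awkward fusion may open the envelope enough for protease to destroy about half of a soluble periplasmic protein, and trapped nanobody can go with it. So probe those same lanes for SurA, and divide treated by untreated for each band. Has SurA halved too? Then you have not shown display. Believe only nanobody loss that clearly exceeds SurA loss, and back it up by staining unpermeabilized cells next to surface and periplasmic controls.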